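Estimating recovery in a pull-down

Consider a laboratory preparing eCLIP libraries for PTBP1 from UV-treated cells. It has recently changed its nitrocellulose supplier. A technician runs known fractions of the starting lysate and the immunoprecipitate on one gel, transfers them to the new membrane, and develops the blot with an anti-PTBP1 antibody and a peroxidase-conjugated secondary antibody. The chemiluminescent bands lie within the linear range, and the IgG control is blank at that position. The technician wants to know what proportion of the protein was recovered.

Begin by identifying what produces the light. When a blot detects labelled RNA, a change of supplier deserves attention, because nitrocellulose can retain non-crosslinked RNA to an extent that varies by product. Estimating crosslinked RNA then requires a matched lane from cells given no UV.

Here the light comes from antibodies bound to PTBP1. Any free RNA on the membrane contributes nothing to the band, so ordinary densitometry answers the question.

Draw equal boxes around the PTBP1 band in the lysate and immunoprecipitate lanes, and subtract local background from each. Divide each net intensity by the fraction of that sample loaded, which scales it to the whole sample. Then calculate:

Recovery = (immunoprecipitate intensity / fraction loaded) / (lysate intensity / fraction loaded).

Multiply by 100 to obtain a percentage. Both lanes share one membrane and one exposure, so a general difference in protein binding between suppliers largely cancels. The technician can report the result as approximate protein recovery and continue with the preparation. This measurement needs no unirradiated sample or second membrane.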